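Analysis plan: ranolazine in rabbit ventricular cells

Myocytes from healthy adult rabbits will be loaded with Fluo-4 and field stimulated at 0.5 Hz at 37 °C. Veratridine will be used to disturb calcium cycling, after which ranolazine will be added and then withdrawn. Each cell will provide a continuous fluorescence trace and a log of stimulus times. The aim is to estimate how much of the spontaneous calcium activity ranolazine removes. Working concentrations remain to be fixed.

Veratridine will be piloted from 20 nmol/L, counting peaks that match no stimulus. Micromolar voltage-clamp doses may be a hundredfold too high, because intact cells accumulate sodium with each beat and load calcium until they contract irreversibly. The starting value rests on limited mouse evidence, so it must be retitrated in rabbit. We will lower it if hypercontracture develops and raise it gradually if cells stay regular, fixing a dose that sustains extra peaks with survival throughout. Suppression will be 1 − (mean count with ranolazine added)/(mean count with veratridine alone).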